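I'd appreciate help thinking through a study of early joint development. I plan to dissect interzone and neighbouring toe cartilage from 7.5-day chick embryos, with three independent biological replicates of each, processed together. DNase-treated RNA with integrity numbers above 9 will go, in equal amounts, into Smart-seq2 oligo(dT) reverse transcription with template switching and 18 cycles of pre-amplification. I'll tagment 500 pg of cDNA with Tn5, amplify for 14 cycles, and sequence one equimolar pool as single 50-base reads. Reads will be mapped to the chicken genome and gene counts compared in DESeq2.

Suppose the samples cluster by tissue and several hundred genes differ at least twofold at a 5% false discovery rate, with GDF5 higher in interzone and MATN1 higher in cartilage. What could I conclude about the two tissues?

Let's imagine that the gene list turns out to be wrong despite good RNA, clean clustering and the right markers, and work backwards. We would need a step that treats the two tissues differently in every replicate.

Library preparation is one candidate. Oligo(dT) priming, template switching, tagmentation and two rounds of PCR all favour some transcripts. But we compare each gene with itself, using equal amounts of intact RNA processed together, so those biases largely cancel, as do mapping biases. Amplification noise mainly affects scarce transcripts and increases scatter, which DESeq2 takes into account. To invent hundreds of twofold differences, we would need a large bias tied to tissue identity, and nothing here suggests one.

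Further back is the dissection, which RNA quality can't vouch for. Mixing interzone with cartilage would mostly shrink real differences. A little adhering tissue could contribute individual genes, but GDF5 and MATN1 falling on their expected sides argue that we enriched the intended populations.

We can therefore conclude that interzone and neighbouring cartilage are transcriptionally distinct at 7.5 days, consistent with joint-forming and cartilage matrix programmes respectively. Most of the several hundred genes should truly differ in relative polyadenylated RNA abundance, with roughly 5% expected to be false discoveries. They are sound candidates for roles in joint development, although showing which cells express them, or whether the joint needs them, would take localisation and functional experiments.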